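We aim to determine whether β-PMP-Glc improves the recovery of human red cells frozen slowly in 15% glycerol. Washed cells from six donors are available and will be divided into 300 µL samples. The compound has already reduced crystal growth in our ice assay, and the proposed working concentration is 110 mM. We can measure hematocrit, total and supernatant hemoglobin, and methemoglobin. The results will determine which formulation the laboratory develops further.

The primary comparison will be additive versus glycerol alone after 10 minutes at room temperature. Customary mixing on ice or immediate freezing can reverse the effect, turning an expected gain of roughly 10–20 percentage points into a similar loss.

1. We will establish the exposure window first. Each donor's cells will be held for 0, 5, 10 and 30 minutes at room temperature and at 0°C, with a glycerol control for every combination. Staggered additions will keep contact times accurate. Conditions will be analyzed separately, since averaging could cancel benefit against harm.

2. At the best exposure, we will test concentrations on both sides of 110 mM. We will not assume proportionality, because 55 mM can be worse than none, and excess can also be harmful.

3. Samples will be nucleated at −5°C, held five minutes, cooled at 1°C/min to −40°C and moved to −80°C. Moving them sooner speeds freezing, which favors the control and may conceal a benefit. Parallel samples will be thawed before transfer to show when damage occurs.

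4. After thawing at 37°C, we will compute percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], using fractional hematocrit. We will report mean within-donor differences from control with confidence intervals.

5. Selection will rest on those differences. Cells can tolerate an exposure while unfrozen yet survive freezing less well, and strong ice inhibition does not ensure good recovery.

6. We will measure methemoglobin before accepting a formulation. Free para-methoxyphenol, for example, can leave cells intact while oxidizing nearly all their hemoglobin.

Support for the incubation window is limited, and its mechanism is unknown. We will repeat the first step whenever the compound, cell type, volume or cooling rate changes. This plan omits glycerol removal and cannot establish suitability for transfusion.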